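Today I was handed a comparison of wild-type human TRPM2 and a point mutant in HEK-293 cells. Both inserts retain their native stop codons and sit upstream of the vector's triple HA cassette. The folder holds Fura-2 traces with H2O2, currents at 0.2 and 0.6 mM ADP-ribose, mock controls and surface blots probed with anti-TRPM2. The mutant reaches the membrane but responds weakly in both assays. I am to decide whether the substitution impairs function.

The vector makes me pause briefly. When three HA copies are translated onto the C-terminus of human TRPM2, the channel reaches the surface yet loses nearly all its H2O2 response and much of its current. That would call for a stop after the first copy. These inserts keep their own stops, however, so translation ends before the cassette. Both proteins are untagged, and I can analyze them as they are.

First, I will apply the same quality criteria to every recording, covering seal, series resistance and baseline stability. I will confirm that pipette calcium was matched, because it affects activation by ADP-ribose.

Second, I will subtract each imaged cell's resting Fura-2 ratio from its peak within a fixed window after H2O2. The mock cells will show how much of that rise occurs without introduced channel.

Third, I will calculate current density as peak current divided by cell capacitance, always at the same voltage. I will keep the two ADP-ribose concentrations separate. A deficit that narrows at 0.6 mM would hint at lower sensitivity, although two concentrations cannot establish an EC50.

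Fourth, I will quantify unsaturated surface bands against a surface loading control and check that a cytosolic marker is absent from that fraction. A visible band could still represent less channel than in wild type.

Fifth, I will summarize each measure by independent transfection and report the differences between mutant and wild type with confidence intervals. Cells sharing a coverslip are not independent replicates.

If activity is lower while surface abundance is comparable, I will conclude that the substitution impairs the channel's function at the membrane. If surface abundance is also lower, I will report that as a contributor. Separating reduced opening from reduced conductance would take further recordings, but the present question needs no new construct.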